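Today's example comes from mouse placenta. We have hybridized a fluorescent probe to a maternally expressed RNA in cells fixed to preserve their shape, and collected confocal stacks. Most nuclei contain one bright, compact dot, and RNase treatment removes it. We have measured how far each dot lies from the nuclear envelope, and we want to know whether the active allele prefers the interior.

So far, you have located only RNA. A transcript can gather in one tidy dot away from both copies of its gene, and that can be true of most dots in a sample, however bright they are. To test yours, develop the RNA signal with tyramide, denature, and hybridize a DNA probe in another colour. Measure each dot's 3D distance to the nearest allele. If dots consistently fall within a cutoff set by your resolution, say 1 µm, take positions from the adjoining DNA signals. Until then, allele position remains undetermined.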